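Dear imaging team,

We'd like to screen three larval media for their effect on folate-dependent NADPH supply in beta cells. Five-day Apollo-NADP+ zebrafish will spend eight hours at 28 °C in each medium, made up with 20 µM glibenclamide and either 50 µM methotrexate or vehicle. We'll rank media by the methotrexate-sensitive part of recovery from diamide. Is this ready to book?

Dear colleagues,

Your ranking depends on an inhibitor doing just one thing for many hours. Given time, a drug can also interrupt an earlier step, so the material you expected to pile up never arrives. Overnight bafilomycin can do this: meant to trap proteins in lysosomes, it holds some in the Golgi, probably by disturbing acidity there.

For you, the missing material would be extra NADP+, which stress appears to generate and prolonged methotrexate may prevent by inhibiting NAD kinase. Co-treatment erases the folate signal, so all three media could score near zero despite real differences.

Please make up the media with glibenclamide alone, keep the eight hours, and add methotrexate or vehicle one hour before each fish's slot. Stagger the starts to hold both intervals. Rank by the drug-minus-vehicle difference in plateau, measured against baseline after ten minutes of washout. Late methotrexate lowers that plateau, but leaves half-time too similar to be useful.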